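How much does a positive signal say about completeness? When cultured cells receive several plasmids together, expression of one shows that delivery occurred. Many such cells nevertheless fail to express all the others, and nobody knows why. Treating them all as complete makes the full combination look less productive than it is.

A fluorescent reporter for fibroblast activation is similarly persuasive soon after a mouse heart attack. Most glowing cells really are activated, but most activated cells remain dark, probably because fluorescence develops late, and they contaminate the comparison group. In both cases, proof that a tool works somewhere is mistaken for proof that it works throughout.

Consider a worked case.

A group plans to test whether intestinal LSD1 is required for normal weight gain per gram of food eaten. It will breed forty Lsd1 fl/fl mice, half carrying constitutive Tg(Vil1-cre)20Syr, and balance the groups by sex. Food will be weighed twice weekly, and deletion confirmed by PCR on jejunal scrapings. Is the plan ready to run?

The confirmation detects success without counting failures. Wherever failures go uncounted, functioning cells can remain in the treated group and draw it towards the controls.

The PCR band is like the single marker or the glowing fibroblast: genuine, but silent about what was missed. Intact crypts would probably compensate for mutant ones, and the group could wrongly dismiss a role for LSD1. Sorting cannot rescue a measurement made on a living animal, so the remedy lies in the breeding.

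The plan is not ready, because the choice of Villin-Cre line can decide the result. This line can leave 10-40% of the epithelium expressing LSD1 in apparently healthy mice. Complete deletion with JAX 021504 can instead bring poor weight gain and diarrhea. The contrast may not hold in every laboratory, so obtain 021504 and stain several knockouts along the small intestine and colon. Divide LSD1-positive crypts by crypts scored, and breed the cohort only when that fraction approaches zero in each segment.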